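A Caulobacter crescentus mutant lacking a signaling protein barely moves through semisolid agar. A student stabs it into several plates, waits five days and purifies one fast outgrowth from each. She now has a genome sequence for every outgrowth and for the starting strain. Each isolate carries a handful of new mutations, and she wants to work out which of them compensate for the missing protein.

Consider how a cell reaches the edge. It can overcome its defect, become a generally better spreader, or do both within days.

Suppose compensation arises equally through any of k genes. Among m isolates, each gene expects m/k hits. Suppose also that general improvement arises through one gene in a fraction f of lineages, giving mf hits. That gene is expected to lead whenever f exceeds 1/k, so counting can favor the wrong answer.

Wild type has no defect to overcome, but still gains from spreading faster. It therefore separates the two causes. Take independent wild-type colonies through identical plates and purification, and sequence their edge isolates and parent. Subtract parental variants in each background, including large deletions. Set aside genes hit in both as probable assay adaptations. Pool the remainder by pathway, which reunites the scattered hits, and favor changes that oppose the defect.

If f also holds in wild type, n controls miss the general gene with probability (1 − f)^n. Real values of f are poorly known, so confirm candidates by rebuilding them in the unselected mutant.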